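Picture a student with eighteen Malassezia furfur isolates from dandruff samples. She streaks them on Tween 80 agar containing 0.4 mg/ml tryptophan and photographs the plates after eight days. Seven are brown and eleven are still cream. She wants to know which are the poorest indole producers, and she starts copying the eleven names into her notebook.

Browning arises from strain and medium together, with carbon and inorganic sulfur mattering alongside nitrogen. At this dose, Tween 80 agar can leave capable producers pale. She should rescreen on peptone-free mDixon at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, scoring against each isolate's zero plate before colour saturates. Pale isolates then go onto glucose, salts and lipid medium containing sulfate for about ten days. Only those growing well and staying pale on both deserve chemical confirmation as low producers. Nobody knows how often the traditional agar misleads, so that retest matters.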